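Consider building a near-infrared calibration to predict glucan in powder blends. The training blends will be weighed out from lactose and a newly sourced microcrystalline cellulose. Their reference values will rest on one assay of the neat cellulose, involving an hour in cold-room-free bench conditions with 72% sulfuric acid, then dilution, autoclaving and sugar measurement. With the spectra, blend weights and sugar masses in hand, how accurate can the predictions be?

A blend containing cellulose fraction w, with true glucan content g, holds wg glucan. If hydrolysis recovers only a fraction r, its assigned value is rwg. The model learns this scale, so every prediction is multiplied by r. Cross-validation cannot reveal that, because all the reference values share the error.

We therefore need r near one. A one-hour swell achieves this for Avicel PH-101 but leaves Emcocel HD90 partly undissolved, on evidence limited to one batch. Normalising sugars to 100% discards the information needed to notice.

Instead, hydrolyse the new cellulose and Avicel in triplicate, centrifuge, and look for solid. Calculate (0.90 × hexoses + 0.88 × pentoses)/dry mass. No pellet and agreement with Avicel within scatter justify the ordinary assay.

Otherwise, exclude moisture, lignin, extractives and degradation, and repeat with ball-milling plus four hours of swelling at room temperature. Even Emcocel's improved recovery falls about 6–7% short. Calibrate on the new value if glucose rises without other sugars falling, and report the remaining shortfall as a possible bias in every prediction.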